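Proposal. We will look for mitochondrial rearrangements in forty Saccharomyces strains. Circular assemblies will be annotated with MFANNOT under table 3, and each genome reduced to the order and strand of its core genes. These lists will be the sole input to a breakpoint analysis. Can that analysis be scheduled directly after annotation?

Review. I paused over the table, because it controls the recognition of gene boundaries as well as translation. When one choice does both, getting the meaning right can put the edges in the wrong place. Under table 3, MFANNOT accepts AUA as a start and often extends genes into their AT-rich upstream flanks. A project on protein lengths would therefore need coordinates from table 4, followed by separate translation with table 3.

For that error to affect a conclusion, however, the analysis must use the position of the start or the sequence that it adds. Yours uses only order and strand. Some of your genes may well begin too early, but a short in-frame extension cannot invert a gene or carry it past its neighbour. The lists, and hence the breakpoints, will be the same. Keep table 3 and schedule the analysis as proposed.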